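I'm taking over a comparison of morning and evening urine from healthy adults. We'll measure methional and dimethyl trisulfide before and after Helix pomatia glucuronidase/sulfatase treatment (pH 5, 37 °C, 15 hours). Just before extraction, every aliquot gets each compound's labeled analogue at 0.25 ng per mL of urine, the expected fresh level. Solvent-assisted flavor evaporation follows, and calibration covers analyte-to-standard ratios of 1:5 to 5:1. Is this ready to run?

Losing volatiles during evaporation is the obvious worry, but the labeled analogues go in beforehand and will correct for it.

I'm less comfortable that one spike level serves on both sides of a treatment. That amounts to predicting that the treatment yields almost none of either analyte, presumably because they don't resemble its usual products. Such predictions cover only the chemistry someone has thought of. When a sample is full of unidentified material, the real yield can be much larger.

These two odorants have no obvious conjugation site, so I can see why they were expected to stay put. Yet this incubation is known to raise methional roughly 11-fold and dimethyl trisulfide roughly 16-fold, though nobody knows from what. A typical treated sample would sit at 11:1 or 16:1 on a curve that stops at 5:1. Any flattening of the response up there would shrink a real difference between morning and evening.

So it isn't ready. The treated spikes have to follow the measured increases, because functional groups give the wrong answer here. I'll keep 12.5 ng of each label for 50 mL of untreated urine. For 10 mL of treated urine, I'll make a second mixture delivering about 28 ng of labeled methional and 40 ng of labeled trisulfide, still added after incubation. Then I'll pilot several donors at both times of day, tune the spikes toward 1:1, and reserve urine for reruns.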